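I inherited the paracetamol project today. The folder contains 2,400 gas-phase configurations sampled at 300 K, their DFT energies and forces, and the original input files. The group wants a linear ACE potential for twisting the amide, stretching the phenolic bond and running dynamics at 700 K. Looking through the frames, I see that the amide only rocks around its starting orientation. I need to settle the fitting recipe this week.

I should pin the one-body terms to isolated-atom energies. My habit is to remove the dataset mean, but ACE interactions go to zero on separation, so that would say atomizing paracetamol costs nothing. The damage can appear in an intact molecule too: the unvisited amide barrier could come out as a dip. Atomic references force a deep binding well, which is probably why they help the energy climb outside the data.

First I'll run lone H, C, N and O atoms as a doublet, triplet, quartet and triplet, keeping the original functional and basis. My targets become E_bind = E_total − Σ N_Z E0(Z), with N_Z the count and E0(Z) the atomic energy of each element. They should be negative by several eV per atom, and I must leave them that way, with centering and the intercept switched off. If the code subtracts E0 itself, it gets raw totals. Energies and forces go into one fit.

To keep short distances well behaved, I'll put an inner cutoff on the many-body functions and add a low-degree pair basis for repulsion.

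Then I'll minimize ‖Ψc − t‖² + λ‖Γc‖² for coefficients c, weighted design matrix Ψ and weighted targets t. Γ will be diagonal, with entries Σ(n^p + l^p) over each function's radial and angular indices, approximating its pth derivative.

Validation error alone would reward the mean-centered fit, so I can't trust it alone for λ and p either. I'll also use a few extended DFT twists and stretches, giving up some force accuracy if stronger regularization removes false dips.

Last come new scans and a 700 K run, with snapshots recomputed by DFT. That check matters because the evidence is just a little small-molecule scanning, and the gain for hot dynamics is inferred. Force errors could grow severalfold, so I may need mixed-temperature data. I won't quote a dissociation energy without training on fragments.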